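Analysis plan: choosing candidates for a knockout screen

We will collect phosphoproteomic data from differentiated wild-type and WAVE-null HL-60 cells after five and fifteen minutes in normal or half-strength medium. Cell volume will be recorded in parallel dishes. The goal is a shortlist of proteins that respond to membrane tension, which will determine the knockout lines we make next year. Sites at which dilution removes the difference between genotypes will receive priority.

Rationale. The shortlist can be tied to increased tension only if the treatment increases it. In half-strength medium, WAVE-null cells reach roughly twice their volume with no detectable maintained rise in tether force at 3–15 minutes, even as their Rac signalling converges with that of wild type in the same medium. Informal experience points to similar mechanics in wild-type cells. Neither enlargement nor convergence will therefore count as evidence of tension. As laboratories do not all find the same thing, we will check both of our lines before harvesting.

Measurements. We will use the following paired design, which is feasible but has not been benchmarked against alternatives.

1. We will specify the smallest meaningful force increase in advance.
2. We will record baseline volume and tether force in individual cells.
3. We will add an equal volume of deionized water containing 0.2% BSA and 10 nM fMLP, matching the medium's supplements.
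4. We will remeasure the same cells over 3–15 minutes, covering both harvests, and verify swelling.
5. Each session will include an isotonic sham and a treatment known to alter force.
6. For each genotype, we will estimate D = mean(after − before) in diluted cells − mean(after − before) in sham cells, with a 95% confidence interval that accounts for culture day.

Decisions. If D is clearly positive, we will harvest at that dilution and timing, adding controls for other osmotic effects such as reduced ion concentrations. If the positive control responds and the interval's upper limit lies below our threshold, we will try stronger dilutions and repeat the measurements in intact cells. Such a result will not be taken to exclude tension sensors, because force combines bilayer tension with cortex adhesion. All other results will be treated as inconclusive and prompt improvements to the force assay.

Hits from conditions without a demonstrated rise will be reported as responses to hypotonic medium. We will select knockouts for the tension screen only from conditions that pass.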